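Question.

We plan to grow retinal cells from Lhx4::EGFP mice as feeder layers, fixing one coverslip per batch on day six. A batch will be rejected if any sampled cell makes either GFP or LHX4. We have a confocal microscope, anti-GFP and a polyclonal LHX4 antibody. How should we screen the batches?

Model answer. Two stains here could respond to one molecule. Results with a common source mislead when their agreement is counted as confirmation, as when ancestral proteins reconstructed from one sparse alignment all misdate a mutation. This line's GFP retains a piece of LHX4 that a polyclonal can bind, so double staining could falsely certify the reporter as faithful.

However, the rejection rule never asks which protein is present. A cell that stains through the fusion contains GFP, and so disqualifies its batch anyway. Ordinary co-staining therefore answers the question. Apply both antibodies with the usual staining controls, scan the coverslip, and reject the batch if any cell exceeds background in either channel.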